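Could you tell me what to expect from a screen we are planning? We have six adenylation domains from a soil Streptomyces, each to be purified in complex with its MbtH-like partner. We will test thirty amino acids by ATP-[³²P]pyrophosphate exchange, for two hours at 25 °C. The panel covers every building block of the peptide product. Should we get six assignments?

Most people would worry about a missing partner protein, but you are supplying it. I would look instead at whether an enzyme can do its job without doing everything your detector needs. Where that is possible, a screen undercounts. In fibroblasts, for instance, staining shows the copper pump ATP7A mainly when it gathers in the Golgi, so a normal amount of dispersed protein looks like none.

Your counts require each domain both to make its adenylate and to turn it back into ATP. You may get six assignments, but any blank could be a sound construct that you would rebuild for nothing. Working fungal domains can be silent in exchange, probably because they barely reverse. For your bacterial ones, that is only a suspicion.

To check it, put any silent domain through the whole panel by hydroxylamine trapping, which depends on the forward step alone. Incubate 10 µM enzyme with 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine at pH 8 and 30 °C for 16 hours. Add acidic ferric chloride and read at 540 nm. A missed substrate should clearly exceed the no-enzyme and no-amino-acid controls. Then confirm carrier loading by intact mass, with about two equivalents of amino acid and ATP, since excess can add several residues and obscure the expected shift.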